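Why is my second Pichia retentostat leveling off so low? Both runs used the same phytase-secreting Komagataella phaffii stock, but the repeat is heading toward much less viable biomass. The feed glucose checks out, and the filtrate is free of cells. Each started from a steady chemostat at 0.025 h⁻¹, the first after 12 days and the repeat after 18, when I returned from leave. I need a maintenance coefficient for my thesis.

Most people would screen the clone, assuming six more days at steady state were harmless. Yet a delay like that can roughly double maintenance in this yeast and lower viability, with too few generations for a plausible mutant takeover. Ignoring death and production, the plateau equals perfusion rate times feed glucose divided by maintenance, so it could halve.

Fit the runs separately and report their chemostat durations. Then repeat, confirming steady state and switching by day 12. The evidence is limited, so replicate both timings before declaring this the cause.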